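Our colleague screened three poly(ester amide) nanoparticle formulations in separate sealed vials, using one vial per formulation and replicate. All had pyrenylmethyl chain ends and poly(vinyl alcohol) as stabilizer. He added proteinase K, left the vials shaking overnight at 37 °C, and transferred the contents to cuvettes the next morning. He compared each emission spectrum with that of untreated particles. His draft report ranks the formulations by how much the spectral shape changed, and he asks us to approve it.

The ranking needs a time course before we can approve it. In such particles, I_III/I_I begins around 0.61, much like pyrene in water, and climbs to about 0.67–0.69 as the polymer is hydrolysed. It can then slip back to around 0.65, possibly because fragments aggregate. A fast formulation that peaked during the evening could therefore show a smaller change by morning than a slow one just reaching its maximum.

He can keep the vial format, but should prepare a series for each formulation. Vials should be read minutes apart initially, then regularly until the signal levels off, always at the same temperature. With excitation at 339 nm, he should calculate R = I(387 nm)/I(376 nm) and subtract the intact value. Enzyme-free vials should show no rise. The shortest time to the peak identifies the fastest formulation.

This behaviour is documented for only a few polymers, so he should verify each response using 2 mM NaOH for 24 hours at 37 °C. His report should not equate the peak with complete breakdown or convert R into percent degraded.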